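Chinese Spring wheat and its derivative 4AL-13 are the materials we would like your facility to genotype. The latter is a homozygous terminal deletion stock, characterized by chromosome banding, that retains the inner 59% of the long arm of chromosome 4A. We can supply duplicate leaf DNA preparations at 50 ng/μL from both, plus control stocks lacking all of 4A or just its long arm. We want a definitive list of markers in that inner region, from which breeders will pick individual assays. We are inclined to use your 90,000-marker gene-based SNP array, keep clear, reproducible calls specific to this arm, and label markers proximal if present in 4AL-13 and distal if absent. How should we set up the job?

Bread wheat is hexaploid, so could copies on other chromosomes make a deleted marker look present? They could, but the stocks lacking 4A or its long arm reveal that background, and keeping only clear, arm-specific calls deals with it. The same controls accommodate the ancient translocations on 4AL, since they test where a marker actually resides. Gene-based probes will be sparse near the centromere, which shortens the list without making its entries wrong.

What might 4AL-13 carry besides its advertised deletion? These Chinese Spring stocks were generated using gametocidal Aegilops chromosomes, which cause breakage at multiple sites. Broken ends can heal directly, but fragments can also rejoin or move elsewhere. Banding shows an arm of about the expected length and pattern, yet can miss changes spanning many megabases.

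Would that alter the labels? An additional internal deletion would make proximal markers disappear, so they would be called distal. A retained piece of the outer arm would put distal markers on the proximal list, which is worse for breeders. Both would reproduce perfectly in duplicate preparations and pass the arm controls, because those markers really do belong to 4AL. A small overall error rate would be little comfort to someone who picked one misplaced assay.

Can I distinguish these cases cheaply? Chinese Spring has a chromosome-scale reference sequence. With markers ordered along it, a simple terminal deletion should produce one transition from present to absent, whereas a complex event should produce extra blocks.

I would run the array with the proposed duplicates and controls, but treat the labels as provisional. Most should be right, although hidden rearrangement is a credible enough risk to matter for a definitive list. I would anchor the retained probes to the reference and release those whose positions and calls agree with a single breakpoint. Any conflicting block should be withheld until it has been tested in an independently derived 4AL deletion stock.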